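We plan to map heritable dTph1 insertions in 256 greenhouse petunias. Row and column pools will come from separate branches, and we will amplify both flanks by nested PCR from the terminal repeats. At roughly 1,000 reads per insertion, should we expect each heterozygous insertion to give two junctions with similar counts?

Probably not. You are sending diverse sequences through one recovery process, and any that it handles badly stay scarce at any depth. Short-read assemblies of GC-rich bacteria can lose entire gene clusters despite ample coverage, possibly through library bias or collapsed repeats. Your vulnerable sequences are individual junctions, so real insertions could look incomplete or spurious.

In maize Mutator libraries, yields are wildly unequal and about a quarter of sites can show one end, yet each insertion performs consistently across pools. I suspect the same in petunia, though the fraction may differ.

Accept either end, impose no typical abundance, and call sites above background in one row and one column. Plot their normalized row counts against column counts, which should correlate. Measure your own end bias among those calls, and test some weak, one-ended ones in progeny.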